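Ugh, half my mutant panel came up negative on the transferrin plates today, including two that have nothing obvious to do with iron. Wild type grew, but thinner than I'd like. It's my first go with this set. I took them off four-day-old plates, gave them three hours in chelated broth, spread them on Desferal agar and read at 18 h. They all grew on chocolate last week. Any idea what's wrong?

I suspect the cells were in poor shape before they reached the assay. Four-day-old plates are hard on fastidious organisms, and three hours of iron starvation could have finished off the weaker strains. The thin wild type and unrelated negatives both fit, so don't score this run.

1. Restreak from the freezer onto chocolate, passage once and use growth that is 16 to 18 h old.
2. Cut the starvation to about an hour, then match all suspensions by OD before spreading. Include the wild type and one failed mutant without starvation, and drop that step if they do as well or better.
3. Spot dilutions of each final suspension on chocolate, as last week's growth says nothing about viability on the day.
4. Add a spot of an iron source that bypasses the receptor, such as ferric nitrate, to each assay plate. Read at 18, 24 and 48 h, since some mutants may just be slow.

Poor counts on chocolate point to the inoculum. Good counts with weak growth on both iron sources suggest harsh plates, so step the Desferal down, checking that a receptor-null mutant still fails on transferrin. A clear background alone can hide receptor-independent growth at the spot. If even the wild type is weak only on transferrin, use a fresh iron-loaded aliquot. A mutant that grows well on the control iron but repeatedly fails on transferrin probably has a real defect. Retest it at the lowest Desferal level that stops the receptor mutant, since high levels can make an accessory gene look essential.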